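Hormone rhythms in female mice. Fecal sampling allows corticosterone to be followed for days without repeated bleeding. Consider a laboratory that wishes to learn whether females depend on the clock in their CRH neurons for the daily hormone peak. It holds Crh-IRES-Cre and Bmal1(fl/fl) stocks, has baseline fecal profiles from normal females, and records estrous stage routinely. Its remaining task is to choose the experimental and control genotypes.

The genotype to breed is Crh(Cre/Cre); Bmal1(fl/fl). Convention favors heterozygous drivers, but one copy of this driver leaves BMAL1 in paraventricular CRH neurons and preserves corticosterone rhythms. A normal profile could then be mistaken for a sex difference.

Breeding takes three generations. Cross the two stocks, then mate Crh(Cre/+); Bmal1(fl/+) offspring to Bmal1(fl/fl) mice. Intercross the resulting Crh(Cre/+); Bmal1(fl/fl) animals, and a quarter of their daughters will be knockouts. Genotyping must detect both Crh alleles, because a Cre band alone does not give copy number.

Possible effects of the knock-in are tested in Crh(Cre/Cre); Bmal1(+/+) females. Abnormalities in this group, or an insertion that disables Crh, rule out the homozygous design.

The dosage requirement rests on limited evidence from males, and findings differ among laboratories. Investigators should therefore co-stain CRH and BMAL1 in their own one-copy and two-copy females before scaling up. Once loss is verified, they should allow a week of habituation and a day of darkness, then collect feces in four-hour bins for three more days in the dark.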